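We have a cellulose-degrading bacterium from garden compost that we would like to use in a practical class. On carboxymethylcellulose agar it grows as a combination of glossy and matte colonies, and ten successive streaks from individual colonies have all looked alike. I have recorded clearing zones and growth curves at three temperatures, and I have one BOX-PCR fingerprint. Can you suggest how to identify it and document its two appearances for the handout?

An isolated colony is not necessarily descended from one cell. Different bacteria can remain attached on the loop and start each new colony together, so ten similar plates do not show that one strain has two appearances. Your clearing zones might come from one organism and your growth curves mostly from another. Handle the culture as a possible mixture.

Start by fingerprinting at least three independent cultures. Clearly conflicting BOX-PCR patterns strengthen the suspicion, while one band that comes and goes is weak support.

Next comes the essential step, which is physical separation. Make up buffer with a range of low sodium deoxycholate concentrations, including a control with none. Suspend a single colony in each and vortex for five minutes at the machine's maximum. The approach rests on limited work with nodule isolates, has no standard dose and may not suit compost bacteria. Compare the resulting plates with the control and choose a concentration that both types tolerate, because poisoning one would only look like purification.

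Plate dilutions of the suspensions and incubate them for a week or longer to catch slow growers. Take several glossy and several matte colonies forward. Verify that each produces only its own kind and that its fingerprint repeats from culture to culture.

Then test each line alone for cellulose clearing, alongside uninoculated plates, and check that only the inoculated type grows back. This replaces the plant test used for nodule bacteria. Retain inactive lines, which may be companions of the degrader.

Finally, identify the lines through 16S rRNA sequencing together with MALDI-TOF or housekeeping genes. Two partners can carry the same species name, so compare their fingerprints as well.

If the lines stay uniform and differ genetically, present two co-isolated strains and redo the temperature measurements on each. If they are genetically alike and dispersed cells keep giving both appearances, dimorphism is a reasonable interpretation. Until you know, the handout should state that there are two colony types and purity is unconfirmed.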